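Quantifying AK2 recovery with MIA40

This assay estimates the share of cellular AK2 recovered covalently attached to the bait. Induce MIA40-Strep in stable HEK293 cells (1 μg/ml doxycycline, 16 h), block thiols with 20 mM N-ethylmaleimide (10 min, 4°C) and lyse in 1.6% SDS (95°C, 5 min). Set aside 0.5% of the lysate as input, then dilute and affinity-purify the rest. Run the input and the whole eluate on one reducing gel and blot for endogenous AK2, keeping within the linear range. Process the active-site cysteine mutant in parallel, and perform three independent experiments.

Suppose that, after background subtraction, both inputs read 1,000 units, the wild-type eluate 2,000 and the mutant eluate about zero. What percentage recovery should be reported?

The two bands represent very different amounts of starting material, so the input must first be scaled up. If 0.5% of the lysate gives 1,000 units, the whole lysate contains 200,000 units of AK2, and the 99.5% taken for purification contains 199,000. The whole eluate was loaded, so its 2,000 units need no scaling. Recovery is therefore 2,000/199,000, or almost exactly 1%.

The sample handling supports reading this as covalent attachment. N-ethylmaleimide blocks free thiols and limits disulfide exchange during lysis, while boiling in SDS disrupts noncovalent complexes. The reducing gel then releases disulfide-linked AK2, which runs as a monomer and can be compared directly with the input. The mutant sample starts with the same amount of AK2 but yields essentially none, so sticking to the resin or tag contributes little, and recovery depends on the active-site cysteine.

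Could an induced, tagged MIA40 capture AK2 that the native protein would leave alone? Extra bait could change how much is trapped, which would matter if the figure were offered as the occupancy of endogenous MIA40 in unmodified cells. Here, however, the quantity being measured is the share recovered with this bait in these cells. The bait's expression is one of the stated assay conditions and calls for no correction. A small share is also reasonable for a transient intermediate in oxidative folding, since most AK2 will already have been released.

Calculate recovery separately for each of the three experiments, using its own input, and give the mean and standard deviation. For these readings, report that **about 1% of cellular AK2 was recovered covalently attached to wild-type MIA40-Strep**, with essentially none recovered with the active-site mutant.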